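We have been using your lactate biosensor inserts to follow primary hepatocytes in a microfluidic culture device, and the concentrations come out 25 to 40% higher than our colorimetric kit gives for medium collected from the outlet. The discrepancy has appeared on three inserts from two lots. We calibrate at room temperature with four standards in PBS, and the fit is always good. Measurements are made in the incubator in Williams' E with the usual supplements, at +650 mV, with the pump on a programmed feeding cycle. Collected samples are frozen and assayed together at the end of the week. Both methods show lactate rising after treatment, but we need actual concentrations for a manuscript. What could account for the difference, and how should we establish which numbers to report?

The likeliest cause is calibration temperature. Enzyme sensors typically gain a few percent per degree, enough to explain your discrepancy. Please recalibrate at 37 °C in equilibrated, supplemented Williams' E at your measurement flow rate.

Ascorbate and other medium components also oxidise at +650 mV, so subtract the signal from lactate-free medium or, better, an enzyme-free insert. Lactate also accumulates during pump pauses, so compare readings over matching collection periods. In microlitre chambers, the sensor's own peroxide may also build up during pauses and inflate readings. If an adjacent enzyme-free insert climbs then, use only readings taken under steady flow.

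To decide what to report, measure one fresh outlet sample by both methods, with and without a known lactate spike. Deproteinise kit samples before freezing, since released LDH can distort results.

Report recalibrated sensor values if the methods agree within about 10 to 15%. Otherwise, use the method recovering 90 to 110% of the spike, with sensor traces shown as relative changes if necessary.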